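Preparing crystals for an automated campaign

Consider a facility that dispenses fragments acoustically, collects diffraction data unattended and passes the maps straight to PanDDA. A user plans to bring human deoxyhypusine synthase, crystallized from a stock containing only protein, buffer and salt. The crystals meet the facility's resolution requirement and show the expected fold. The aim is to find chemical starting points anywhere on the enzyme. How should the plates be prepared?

The protein stock contains no NAD. In its absence, this enzyme's cofactor-binding loops are disordered, and they generate most of the false events that overwhelm a PanDDA analysis. Good resolution and an intact fold give no protection, and neither does automated handling. Crystals grown with NAD have ordered loops and yield a readable screen, while the remainder of the active site and its entrance tunnel still accept fragments. Reserve the apo form for campaigns aimed at the NAD pocket. For this campaign, supplement the protein with 5 mM NAD before dispensing the crystallization drops.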